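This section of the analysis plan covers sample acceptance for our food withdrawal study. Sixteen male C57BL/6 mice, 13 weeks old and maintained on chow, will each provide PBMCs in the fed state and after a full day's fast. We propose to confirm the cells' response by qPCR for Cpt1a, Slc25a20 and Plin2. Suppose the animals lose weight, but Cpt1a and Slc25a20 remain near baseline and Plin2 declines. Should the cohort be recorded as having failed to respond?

That result will not be classed as a failure. The proposed genes are PPARα targets that rise in fasting human PBMCs. In mice of this kind, a successful 24-hour fast leaves Cpt1a and Slc25a20 without a clear rise and lowers Plin2, so requiring an increase would discard good material. The SREBP-1 pathway genes Srebf1, Insig1 and Scd1 do decrease, and they will be added as the intended readout. Since results are not uniform between laboratories, both panels will be evaluated in this cohort before either is removed.

**Collection.** Each mouse will give 200 μl of blood in the fed state, two hours after lights-on. One week later, food will be withdrawn at that hour, with water available, and the second sample will be taken 24 hours afterwards.

**Evidence of fasting.** Weight loss and raised blood ketones will establish that the fast took place, independently of any transcript.

**Assay.** All six genes will be measured in bulk PBMC RNA, with Srebf1a primers used for Srebf1. Reference genes must be stable between the two states.

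**Calculation.** ΔCt will be the target Ct minus the mean reference Ct. For each mouse, ΔΔCt will be fasted ΔCt minus fed ΔCt, and fold change will be 2^(−ΔΔCt). We will summarise ΔΔCt for each gene with a mean and confidence interval. Confirmation rests on all three SREBP-1 genes falling at group level. Some animals are expected to change less than others and will not be excluded for it.

**Decision.**

- If neither panel responds, we will review group size, baseline feeding, detection limits and cell composition before relying on either.
- If the PPARα targets rise, they will be accepted as usable in our system.
- If only the SREBP-1 genes move as expected, we will record the cohort as responding and retain its samples, including those with flat Cpt1a or reduced Plin2.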